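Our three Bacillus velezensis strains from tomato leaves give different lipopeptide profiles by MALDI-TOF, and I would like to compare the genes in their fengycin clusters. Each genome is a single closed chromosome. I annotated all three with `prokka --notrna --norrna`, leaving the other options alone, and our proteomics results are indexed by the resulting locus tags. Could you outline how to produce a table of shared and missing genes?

Most people would begin by running antiSMASH on the Prokka GenBank files, and here that is right. Those files can lose genes when Prokka predicts RNAs and discards the coding sequences overlapping them. Your command disabled tRNA and rRNA prediction, and the optional Rfam search is off by default, so there were no RNA calls to displace anything.

Keep your locus tags and run this for each strain:

`antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir leaf1_out leaf1.gbk`

Then tabulate genes by protein similarity and order, checking absences with tblastn as usual.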